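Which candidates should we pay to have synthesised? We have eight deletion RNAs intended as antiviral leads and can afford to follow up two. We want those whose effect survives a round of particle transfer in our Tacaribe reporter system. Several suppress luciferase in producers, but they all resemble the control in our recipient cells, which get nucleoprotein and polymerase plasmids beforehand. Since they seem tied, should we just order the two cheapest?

Hold the order until you have ranked them on recipients that receive no plasmids. Deletion genomes probably compete for nucleoprotein and polymerase, and your recipients have a generous supply. They can glow at nearly control levels even when a candidate has reduced minigenome packaging, so good and poor leads may tie.

Apply every supernatant to plain and supplemented cells side by side. Score each candidate as its luminescence divided by that of the no-candidate control on the same kind of cell. Shortlist those with the lowest reproducible scores on plain cells.

That ranking is usable only if the plain-cell control is comfortably above a polymerase-free producer control and weakens as you dilute the supernatant. Try nanoluciferase if you need more light. Also use a reporter close to natural segment length, because a short one can make longer candidates look inactive.

Masking has been documented only under narrow conditions, and your paired plates will show whether it explains the tie. Measure particle RNA for the finalists too, since a low score may reflect poorer delivery, ongoing competition or both.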